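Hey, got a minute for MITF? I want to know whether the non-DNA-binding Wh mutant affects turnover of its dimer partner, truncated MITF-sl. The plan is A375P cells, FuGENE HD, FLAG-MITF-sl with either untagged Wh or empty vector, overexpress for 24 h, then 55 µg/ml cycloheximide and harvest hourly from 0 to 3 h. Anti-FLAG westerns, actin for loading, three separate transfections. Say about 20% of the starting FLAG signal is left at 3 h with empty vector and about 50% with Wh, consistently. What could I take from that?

The obvious reading is that Wh slows MITF-sl turnover, lengthening its half-life from roughly 1.3 hours to 3, assuming exponential decay. Since empty vector makes no extra protein, I did wonder whether Wh could simply be swamping the degradation machinery. But that machinery handles a large share of the cell's protein traffic, and one more transcription factor expressed for a day is unlikely to add enough load to halve the decay rate. The two proteins also dimerize, which gives Wh a direct way to affect its partner. With that difference in three separate transfections, I'd conclude that coexpressing Wh stabilizes MITF-sl a little over twofold in these cells.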